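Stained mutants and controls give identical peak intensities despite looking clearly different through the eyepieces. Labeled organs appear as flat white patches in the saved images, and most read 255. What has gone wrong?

Your images are almost certainly saturated. An 8-bit image can't record anything above 255, so mutants and controls both hit the same ceiling even though your eyes can tell them apart. The clipping happened either during capture or during saving.

To find out which, open an original file in the microscope's native format in Fiji and check the histogram over a labeled organ. A pileup at the detector's maximum (255 for 8-bit, 4095 for 12-bit or 65535 for 16-bit) means it happened during capture.

1. Overexposure is the likeliest cause. Turn off automatic exposure and gain, put on your brightest specimen and switch on the saturation warning. Reduce exposure, gain or illumination until the brightest pixels reach about 70% of the range, leaving room for brighter animals. Check several from each group, then keep those settings for all of them.

2. The export may have clipped good data. Adjusting contrast and then saving as 8-bit can turn everything above the display limit into 255. If the originals still show detail within the organs, simply measure those, or export them as unscaled TIFFs at full bit depth.

3. The stain may be too strong for your setup. This is only worth addressing if very short exposures still saturate. Add a neutral density filter first, and lower the dye concentration for both groups if that isn't enough.

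If the originals are clipped, you'll need to reimage, because no processing can restore the lost values. Avoid using stained area from those images as a substitute, since overexposure makes bright organs look larger.

Next time, use the highest bit depth available and alternate mutants and controls within one session. Measure the mean intensity over each organ and subtract the background, as peak intensity depends on a single noisy pixel. Measure one saved image from each group before doing the rest, while you can still change the settings.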